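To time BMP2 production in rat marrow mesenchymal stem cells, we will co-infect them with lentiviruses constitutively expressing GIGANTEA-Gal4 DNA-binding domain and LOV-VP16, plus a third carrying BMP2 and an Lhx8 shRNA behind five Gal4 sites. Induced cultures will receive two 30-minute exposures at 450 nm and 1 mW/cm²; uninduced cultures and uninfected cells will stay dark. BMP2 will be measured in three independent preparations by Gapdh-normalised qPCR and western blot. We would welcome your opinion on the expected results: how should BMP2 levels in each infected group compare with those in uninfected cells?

Blue light promotes binding of the FKF1-derived LOV domain to GIGANTEA, bringing VP16 to the Gal4 sites. Each exposure delivers 1.8 J/cm², a modest dose that should activate this switch, whose lit state is long-lived. Induction is therefore plausible in cells that receive all three viruses.

The main question is whether darkness returns BMP2 to the uninfected level. Both fusion proteins are made continuously, and their binding is weaker in the dark but not absent. The minimal promoter also has basal activity, which enhancers near lentiviral integration sites can increase, even in cells carrying only the BMP2 virus. Stray light during feeding would add to this because the switch resets slowly.

To matter, this leak only has to rival endogenous BMP2 expression, which is generally low in undifferentiated marrow stromal cells. As a rough illustration, if full induction gave thirty times the endogenous level, a leak of one tenth would put dark cultures at about four times that of uninfected cells. Leak of that order is realistic for this type of switch, and it continues from infection onwards, whereas induction follows just two exposures.

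The two assays may show this differently. Coding-region qPCR will count endogenous and transgene RNA together, while BMP2 protein is secreted, so a lysate blot may understate a modest increase.

The likeliest order is illuminated cultures highest, dark infected cultures intermediate, and uninfected cells lowest. The dark excess should be clearest by qPCR, although its size must be measured. Dark cultures should therefore be treated as a low-expression state, potentially with some Lhx8 knockdown too. Light induction should be reported against dark infected cells, and leak against uninfected cells. Transgene-specific primers with a no-reverse-transcriptase control, a BMP2-virus-only group and an assay of the medium would show where the leak arises and whether it undermines the intended timing.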